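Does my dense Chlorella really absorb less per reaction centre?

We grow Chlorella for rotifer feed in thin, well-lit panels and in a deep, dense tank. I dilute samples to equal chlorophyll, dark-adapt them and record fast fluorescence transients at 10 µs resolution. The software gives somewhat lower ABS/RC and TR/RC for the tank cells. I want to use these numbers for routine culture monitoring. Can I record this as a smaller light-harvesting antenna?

**Best answer**

Reading ABS/RC as apparent antenna size is common practice, but the calculation assumes that no excitation travels between photosystem II units. When it does travel, fluorescence climbs more slowly at first, and every flux per centre comes out too small. Your tank cells shade one another, so their connectivity may differ from that of the panel cells. A moderate difference can shift the ratio between cultures by around a quarter, enough to reverse a modest gap.

You can redo the calculation in a spreadsheet, with one row per transient.

1. Enter the blank-subtracted signals at 50 µs (F50), 100 µs (F100), 300 µs (F300), 2 ms (FJ) and the maximum (Fm). Keep F50 as the starting level, since the constants rely on it.

2. Work out φ = 1 − F50/Fm, VJ = (FJ − F50)/(Fm − F50) and M0 = 4(F300 − F50)/(Fm − F50).

3. The conventional fluxes are TR/RC = M0/VJ, ABS/RC = (TR/RC)/φ, ET/RC = (TR/RC)(1 − VJ) and DI/RC = ABS/RC − TR/RC.

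4. Your measured early rise is W = (F100 − F50)/(FJ − F50). Isolated units would give WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).

5. The curvature is C = (WE − W)/[VJ × W × (1 − WE)], and connectivity is p = C/(C + VJ).

6. Multiply the four fluxes in each row by that row's 1 + C. This is the step that could change your answer.

7. Test tank against panels for p, the corrected fluxes and the conventional ones, and keep all three in your records.

A sigmoidal trace should have W below WE and p between zero and one. C is sensitive to noise at 50–100 µs, so look at the raw curve whenever it is negative or extreme.

If both cultures have similar C, your original comparison barely changes. If the gap disappears or changes sign, note that the result hinges on the connectivity model. Support for this correction comes from a narrow range of land plants, and the cause of the curvature is still disputed. Treat the values as estimates, and see which set better fits chlorophyll per cell and carbon fixed per absorbed photon before recording a smaller antenna.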